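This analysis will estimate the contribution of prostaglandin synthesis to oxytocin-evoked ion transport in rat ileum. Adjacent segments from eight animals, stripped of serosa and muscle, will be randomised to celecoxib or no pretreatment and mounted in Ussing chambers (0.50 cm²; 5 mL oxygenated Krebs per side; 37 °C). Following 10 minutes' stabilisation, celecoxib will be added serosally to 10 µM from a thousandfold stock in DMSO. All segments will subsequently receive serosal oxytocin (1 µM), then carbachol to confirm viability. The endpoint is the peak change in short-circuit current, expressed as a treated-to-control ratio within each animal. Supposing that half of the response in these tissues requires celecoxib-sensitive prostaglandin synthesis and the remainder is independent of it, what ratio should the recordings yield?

I am dividing one segment's response by its neighbour's, so I need to know what differs between them besides prostaglandin synthesis. Animal, region, exposed area and buffer are shared, and randomisation keeps uneven stripping from favouring either side. The solvent does not cancel, because only the treated segment receives it. A thousandfold dilution puts 5 µL of DMSO into 5 mL, giving 0.1%, or about 14 mM. Could that alter the oxytocin response? To produce a halving by itself, or to hide one, it would have to change evoked transport substantially. Intestinal sheets generally tolerate this concentration well, and DMSO crosses membranes readily, so its small osmotic effect should fade. I would expect a shift of a few percent at most, as a rough estimate. Adding 5 µL to the controls would be tidy, but its absence should not change the answer.

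I also wonder whether the segments start from the same place. Stripping provokes prostaglandin release, and celecoxib may lower the resting current. However, the endpoint is the change from each segment's own baseline, so a stable offset subtracts out. Drift would not, and ten minutes is a short stabilisation, but both segments share the recovery from mounting. Any extra decline caused by celecoxib would have to be an appreciable fraction of the oxytocin peak over its few minutes of rise. That is unlikely once the drug has had a usual pretreatment period, roughly 15 to 30 minutes, with the controls waiting equally long.

On the stated supposition, then, celecoxib removes one half of the response and leaves the independent half intact. I expect a treated-to-control ratio of about 0.5, with individual animals scattered around it and carbachol still evoking a clear response in both groups. I would read that as a roughly 50% contribution from celecoxib-sensitive prostaglandin synthesis.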